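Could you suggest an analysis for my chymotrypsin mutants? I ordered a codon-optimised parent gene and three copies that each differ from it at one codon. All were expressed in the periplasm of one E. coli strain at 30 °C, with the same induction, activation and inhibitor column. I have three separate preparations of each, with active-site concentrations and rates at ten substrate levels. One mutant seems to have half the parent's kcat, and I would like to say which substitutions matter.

Fit each preparation separately and compare the mutants directly with the parent. I would hesitate if you had mixed native and optimised genes or varied the expression temperature, because a protease like this can then show severalfold kcat differences unrelated to any mutation, inhibitor column notwithstanding. Your genes differ only at the intended codons and were all expressed at 30 °C, so that source of error is absent.

1. Use v = Vmax[S]/(Km + [S]) for ordinary saturation curves. Where rates decline at the top of the range, use v = Vmax/(1 + Km/[S] + [S]/Ki).
2. Divide each Vmax by that preparation's active-site concentration to get kcat, and calculate kcat/Km too. Lean on the latter if Km lies near Ki or your highest substrate level.
3. Summarise the three values for each protein, and give ratios to the parent with confidence intervals based on those preparations.

If the halving stands clear of that variation, attribute it to the substitution. You can write this up from the data you already have.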